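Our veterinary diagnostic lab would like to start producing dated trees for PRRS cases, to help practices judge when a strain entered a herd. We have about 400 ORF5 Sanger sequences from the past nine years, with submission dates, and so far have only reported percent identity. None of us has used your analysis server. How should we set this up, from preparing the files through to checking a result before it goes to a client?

I'd maintain one reference alignment and date each case within its lineage using IQ-TREE and its built-in LSD2 dating. I don't have details of the server, so check that it offers these and keeps uploads private. Both also run on a laptop.

1. Check chromatograms, trim to ORF5 (603 bases for most PRRSV-2, 606 for PRRSV-1), and set aside mixed reads.
2. Prepare a FASTA file and a tab-separated date file with matching coded names and YYYY-MM-DD dates. Submission dates are fine if close to collection.
3. Separate the two species, add close GenBank matches and vaccine references, and align with MAFFT.
4. Screen for recombinants with RDP. Exclude these and vaccine-like sequences from dating, since repeated vaccination distorts the clock.
5. Run IQ-TREE with GTR+G and 1,000 ultrafast bootstraps.
6. Check for a rising root-to-tip trend, then add --date dates.tsv --date-ci 100, letting LSD2 estimate the root and dates together. TreeTime with --confidence and --covariation is an alternative, but its regression rooting can misplace the root, so supply an outgroup or LSD2 root with --keep-root and check that the dates agree. Expect roughly 0.005 to 0.01 substitutions/site/year. For sparse lineages, borrow the rate from a well-sampled one.
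7. Before release, confirm that the herd's cluster is well supported and that its date and the root survive dropping a few sequences.

Pilot this on herds with known introduction dates. Report ranges, because ORF5 gains only about three to six changes yearly and rarely resolves months. Entry usually falls between the split from outside relatives and the herd's first positive. Where timing is disputed, use whole genomes and test stored sera.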